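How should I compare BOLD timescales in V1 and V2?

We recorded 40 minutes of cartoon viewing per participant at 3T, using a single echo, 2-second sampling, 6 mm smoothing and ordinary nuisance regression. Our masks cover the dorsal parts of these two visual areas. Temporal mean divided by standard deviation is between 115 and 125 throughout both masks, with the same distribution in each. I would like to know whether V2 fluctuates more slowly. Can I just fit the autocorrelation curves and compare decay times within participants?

Yes, that approach suits your data.

The time to worry is when a region has patchy, poor signal, as ventromedial prefrontal cortex does near the sinuses. In smoothed data, voxels with low temporal signal-to-noise ratio (tSNR) can have longer autocorrelation, possibly because their noise is slow. There you would regress out tSNR and replicate the remainder in another acquisition. Labs disagree about that relationship, so check it by plotting decay against tSNR if you ever add such a region.

The ratio you quote is tSNR, and it is high, nearly uniform and already matched between your areas. There is no difference in signal quality to adjust for, so go ahead as follows.

1. Compute each voxel's autocorrelation from its denoised time series out to 100 seconds, which is 50 lags for you. Go further if the curves are still falling.
2. Take the median across voxels at every lag, giving one curve per area per participant.
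3. Fit A(t) = a·exp(−bt) + c to each curve, with t in seconds, and inspect the fit.
4. Find when the fitted curve reaches 0.1, using ln[a/(0.1 − c)]/b. Flag any fit with c ≥ 0.1, because it never gets there, and report how many there were.
5. Subtract each person's V1 time from their V2 time. Report the mean difference with a confidence interval, and use a paired t-test or a sign-flipping permutation test.
6. Repeat with nearby thresholds, such as 0.15 and 0.2, to see whether the direction holds.

In your write-up, state the smoothing and any temporal filtering, since both can affect the estimates. Emphasize which area is slower, because the number of seconds may not carry over to another scanner. If V2 consistently takes longer to decay, you can report that it has the longer BOLD timescale.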